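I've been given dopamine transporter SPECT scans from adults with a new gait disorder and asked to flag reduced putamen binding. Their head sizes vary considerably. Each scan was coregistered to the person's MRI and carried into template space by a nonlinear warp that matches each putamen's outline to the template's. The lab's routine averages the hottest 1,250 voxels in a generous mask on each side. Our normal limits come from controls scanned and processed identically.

A fixed count causes trouble after affine registration, which leaves small heads with oversized striata and inflated ratios. That is when I would multiply the count by the native-to-template determinant raised to 0.6. Here, though, the nonlinear warp has already brought every putamen to the template's size, so 1,250 voxels represents the same fraction in everyone. There is no leftover size difference for the count to follow. I'll inspect the registrations as usual, calculate (hottest-voxel mean / reference uptake) − 1 with the standard count, and compare the lower side with our existing limits.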